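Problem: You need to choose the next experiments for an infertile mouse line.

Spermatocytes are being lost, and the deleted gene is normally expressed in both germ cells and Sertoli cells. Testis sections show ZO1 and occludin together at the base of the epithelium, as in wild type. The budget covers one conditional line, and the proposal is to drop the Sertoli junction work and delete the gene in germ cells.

Dropping the junction work now could discard the real cause. Sections cut across the junctional mesh, so basal colocalization can survive severe fragmentation.

Before ordering mice, stain intact mutant and wild-type tubules together for ZO1. View them face-on in confocal projections of the near wall only, sampling several regions per animal. If controls show connected borders and mutants show fragments, keep Sertoli cells under consideration, although germ cell loss may itself alter the pattern. If both are connected, test sealing with a biotin tracer before dismissing the barrier.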